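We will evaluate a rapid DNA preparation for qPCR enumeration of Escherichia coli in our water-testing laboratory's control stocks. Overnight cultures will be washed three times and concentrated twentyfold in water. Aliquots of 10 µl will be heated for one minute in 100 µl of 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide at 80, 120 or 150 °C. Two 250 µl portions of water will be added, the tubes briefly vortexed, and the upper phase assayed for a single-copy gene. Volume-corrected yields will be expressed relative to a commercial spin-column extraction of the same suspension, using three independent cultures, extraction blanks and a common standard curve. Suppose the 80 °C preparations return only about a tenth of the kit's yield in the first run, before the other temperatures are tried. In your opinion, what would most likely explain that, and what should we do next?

A tenfold shortfall could mean that DNA was never released, or that it was released but stayed in the ionic liquid. Retention would require DNA to favour that phase strongly: with about five volumes of water to one of ionic liquid, leaving 90% behind needs a partition coefficient of roughly 45. That is implausible here. DNA is a heavily hydrated polyanion, and this hydrophobic salt, with its weakly coordinating anion, is a poor solvent for it. Released DNA should go mainly into the water.

The heating step is a much better candidate. One minute at 80 °C is mild, and the sample spends part of that minute warming up. It may kill the cells without disrupting their envelopes enough to free chromosomal DNA, leaving much of it with cell material at the interface.

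Incomplete lysis is therefore the most likely explanation. Run the 120 and 150 °C treatments as planned, alongside 80 °C and the kit on the same suspensions. Yields that rise with temperature would support this reading and identify the condition to adopt.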